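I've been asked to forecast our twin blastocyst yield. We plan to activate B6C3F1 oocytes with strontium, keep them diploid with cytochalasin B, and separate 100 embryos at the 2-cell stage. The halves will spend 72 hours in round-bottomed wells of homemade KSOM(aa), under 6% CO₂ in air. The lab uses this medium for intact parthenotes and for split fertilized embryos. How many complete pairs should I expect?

My first impulse is to borrow a rate from those two groups, but each has undergone only one of the two manipulations that mine will get. Conditions that are good enough after either treatment can be inadequate after both, and testing the treatments separately never gives that weakness a chance to show.

Here the treatments are activation and splitting, and the condition is the medium. A borrowed rate would probably be far too high, and I'd be promising pairs that never arrive. Counting survivors at the bench wouldn't warn me, since nearly all pairs come through the separation alive.

Split mouse parthenotes can largely fail in homemade KSOM(aa) at atmospheric oxygen, even while both other groups make blastocysts. The evidence comes from one laboratory and nobody knows the cause, but those are our conditions and our strain. So I'll say that the yield may be too poor to analyze, and that I need a pilot before giving a number. I'll start with SAGE 1-Step, a commercial single-step human IVF medium, and compare it with G-TL, giving each about 25 split parthenotes from shared activations. I'll record pairs with two, one or no blastocysts, and base my forecast on the lower confidence bound for the fraction with two.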